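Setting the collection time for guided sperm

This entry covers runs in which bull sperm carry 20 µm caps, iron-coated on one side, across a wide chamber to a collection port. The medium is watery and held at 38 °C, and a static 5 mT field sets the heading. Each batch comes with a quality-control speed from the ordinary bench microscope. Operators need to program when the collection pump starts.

Set the timer from forward progress measured with the steering field on.

1. Draft the schedule using 1.6 times the bench speed. The field increases distance per beat, probably because restraining the head changes the flagellar waveform. Swimmers may therefore arrive in about 60% of the uncorrected time.
2. Film the batch with the field off and on, at about 500 frames per second for three seconds. The factor has thin support and needs checking with your cells and caps.
3. Smooth positions over 0.1 seconds for path speed, v, and obtain beat frequency, f, from flagellar curvature. Expect v/f to rise while f holds steady, so an unchanged frequency does not validate the bench speed.
4. Toggle the field on one swimmer and watch empty caps. A reversible gain without empty-cap drift points to a swimming response and excludes pulling.
5. Divide the distance to the port by field-on progress toward it, and program that delay. Paths can be helical, so path speed would start the pump too early.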